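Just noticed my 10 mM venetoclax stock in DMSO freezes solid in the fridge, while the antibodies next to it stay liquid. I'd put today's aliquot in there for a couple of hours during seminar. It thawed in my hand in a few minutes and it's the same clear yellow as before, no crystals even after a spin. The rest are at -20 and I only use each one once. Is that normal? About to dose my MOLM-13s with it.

Yes, that's normal, and you can go ahead and dose. Pure DMSO freezes at about 18.5 °C, so it goes solid in the fridge, while your antibodies are in aqueous buffer and stay liquid. Venetoclax is naturally yellow, and one extra freeze and thaw won't harm it. A clear solution with no pellet is just what you want.

Give it a quick vortex, since the drug can concentrate unevenly during freezing. MOLM-13s usually respond in the low to tens of nanomolar range, so make your intermediate dilutions in DMSO, then add them to warm complete medium and mix straight away, because venetoclax is poorly soluble in water. Keep the final DMSO at 0.1% or less and match it in the vehicle control.

Next time, the aliquot can simply sit capped at room temperature, out of the light, during seminar.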